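The kidney of a mouse with Fabry disease stores a lipid, Gb3, both with and without extra hydroxyl groups. Enzyme treatment lowers the plain forms but, for unknown reasons, barely touches the others. Add them together, and quite different treatments look alike. A total can conceal what one of its ingredients is doing.

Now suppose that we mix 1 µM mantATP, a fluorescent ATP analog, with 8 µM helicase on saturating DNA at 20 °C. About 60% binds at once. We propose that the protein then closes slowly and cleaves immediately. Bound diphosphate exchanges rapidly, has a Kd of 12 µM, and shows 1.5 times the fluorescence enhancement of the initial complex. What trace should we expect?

Our detector also reports a total, so a gain in one population can be offset by a loss in another. The nucleotide that brightens corresponds to the responsive lipid. The diphosphate that escapes corresponds to the resistant lipid, except that it actually subtracts, because it loses its enhancement.

The fraction retained is [E]/([E] + Kd), here 40%. Multiply by 1.5 and you have 60%, just where binding left us. So expect a fast rise and then a nearly flat line, even if closure is real.

The lipid chemist can measure each class separately. We can't fit our components apart, because closure sets the rate of both. We therefore measure other analogs' diphosphate affinities and choose one with a Kd well below our enzyme concentration, checking that its triphosphate still binds quickly and is cleaved. A Kd of 1 µM would retain 89%. If a slow phase then appears at the cleavage rate, we establish the order with identically labeled ATPγS, verifying negligible hydrolysis during the trace. A surviving phase supports closure before cleavage.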